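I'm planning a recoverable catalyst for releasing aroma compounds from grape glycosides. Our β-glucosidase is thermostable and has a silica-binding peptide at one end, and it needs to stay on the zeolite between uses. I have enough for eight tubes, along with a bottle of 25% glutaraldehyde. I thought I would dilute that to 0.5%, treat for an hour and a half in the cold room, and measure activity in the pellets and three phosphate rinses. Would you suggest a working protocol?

Raise the glutaraldehyde to 10%. Under your brief, cold conditions, 0.5% leaves around half of the enzyme removable with betaine, while 10% prevents detectable elution. Your rinses would look clean either way, since the peptide resists pH 6 phosphate by itself.

For each tube, bind about 20 µg of enzyme to 5 mg of zeolite and wash with 50 mM phosphate, pH 6. Leave one tube untreated. Suspend each of the others in 60 µL of buffer plus 40 µL of your stock, rotate for 1.5 hours at 4 °C, and wash three times with 500 µL of buffer. The powder will clump.

Next, test one treated tube beside the untreated one. Give both three room-temperature rounds of 100 µL of 1 M betaine at pH 6, five minutes each, and assay the liquids and pellets. The untreated enzyme should come off, showing that the challenge works. If the treated tube also sheds activity, repeat the crosslinking with fresh reagent. If it holds, use the other six for your glycosides.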